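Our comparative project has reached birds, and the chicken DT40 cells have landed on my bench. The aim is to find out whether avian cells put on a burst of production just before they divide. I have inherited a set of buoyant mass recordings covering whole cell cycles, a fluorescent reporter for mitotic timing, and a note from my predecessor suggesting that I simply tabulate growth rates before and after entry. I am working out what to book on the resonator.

I'll need more instrument time than that note implies. Animal cells commonly swell on entering mitosis, and solutes arriving with the water, perhaps ions, could pass for production. If my cells double in nine hours, they add about 2% in 15 minutes, so a mere 0.3% extra raises the apparent rate by about 15%. Even finding higher protein synthesis wouldn't tell me what caused that rise.

The essential booking is therefore a vehicle series alongside a series with sodium–proton exchange blocked. I'll try 10 µM EIPA, present continuously from one to four hours before mitosis, with a reading roughly each minute. This approach rests on sparse mouse-cell data, so I have to establish that it works in chicken cells. Volume or density must show that swelling is curbed, and G2 growth must be intact. I'll also make sure the reporter's timing doesn't depend on swelling.

Each trace gives two rates, calculated as slope over mean mass, for the closing 30 minutes of G2 and the opening 15 of mitosis. Mitosis may run faster here, so I'll use 4–10 minute sliding fits to see that the second window closes before growth slows towards metaphase. I'll divide the mitotic rate by the G2 rate per cell. The vehicle mean less the inhibited mean estimates swelling's contribution, and the inhibited rate goes in the table.

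That only holds if the drug leaves translation alone. I'll compare ten-minute O-propargyl-puromycin pulses with and without it, expressing prophase signal relative to each sample's G2 cells. I need phospho-histone H3 and cyclin A antibodies that work in chicken to find double-positive cells, and no arrest, since that depresses growth.

Losing the excess with steady translation means I report it as swelling-associated, with translation listed separately. Losing both is inconclusive. Keeping it despite verified inhibition favours real production. Accumulation should still stall around anaphase. I'll note EIPA's effects on pH and macropinocytosis, and that secretion goes uncorrected.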